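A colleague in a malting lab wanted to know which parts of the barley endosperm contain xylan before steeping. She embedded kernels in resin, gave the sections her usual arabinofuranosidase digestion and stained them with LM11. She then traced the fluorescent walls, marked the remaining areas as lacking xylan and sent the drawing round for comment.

The drawing is premature, because removing arabinose can leave xylan hidden. In differentiated oat, the layers under the aleurone remain dark after this enzyme yet stain strongly after alkali, which probably strips acetyl groups. Barley needs its own check. She should give adjacent sections 2 M urea for 30 minutes, rinse, and pilot 0.1 M NaOH for 30–60 minutes at room temperature alongside enzyme and buffer controls. After neutral washes and staining, she should compare each empty area at matched settings and redraw from the alkali sections, provided xylanase abolishes their signal.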